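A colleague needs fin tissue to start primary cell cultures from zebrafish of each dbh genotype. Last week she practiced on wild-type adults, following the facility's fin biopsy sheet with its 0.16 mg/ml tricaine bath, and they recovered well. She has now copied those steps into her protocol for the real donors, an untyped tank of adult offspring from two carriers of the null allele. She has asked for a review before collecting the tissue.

The bath must change to 0.08 mg/ml before any donor enters it. Roughly a quarter of this tank will be dbh−/−, and those adults often die after 0.16 mg/ml, although they survive half that. Her wild-type practice could not reveal this, and neither would a few good recoveries among untyped donors.

For 250 ml, she should combine 5 ml of buffered 4 mg/ml tricaine with 245 ml of system water. Each donor goes in alone and is biopsied when it has rolled over and stopped reacting to a gentle pinch, with regular gill movement. Slow induction is no reason to strengthen the solution. A fish that keeps reacting should be recovered uncut and discussed with the veterinarian. Donors need fresh water at once, observation until they swim properly, and checks later that day and the following morning.

Only one laboratory's routine experience supports this dose, so she should log recoveries and deaths by genotype. Future donors should come from carrier parents, since mating itself is sometimes fatal to homozygotes.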